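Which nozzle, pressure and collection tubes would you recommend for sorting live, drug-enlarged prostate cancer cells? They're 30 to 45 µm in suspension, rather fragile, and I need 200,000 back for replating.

I'd use a 130 µm nozzle at about 10 to 12 psi and collect into 15 mL polypropylene tubes, precoated with serum and holding 3 mL of complete medium with 20% FBS. If your facility has a 200 µm nozzle, use it at its lowest stable pressure, especially if many cells approach 45 µm. Avoid 100 µm, which risks shearing and spraying. A low-pressure cartridge sorter is a good fallback if its size limit allows.

Detach with Accutase and resuspend at about 1 million cells per mL in calcium-free, magnesium-free PBS with 1% BSA, 25 mM HEPES and 1 mM EDTA. Filter through 70 µm mesh, since the usual 35 µm caps will trap your cells. Add DAPI, run at roughly 500 to 1,000 events per second, and mix often because they settle quickly. Lower the scatter gain and keep singlet gates generous, as big cells resemble doublets. Set the viability gate using unstained treated cells, which are more autofluorescent.

Aim for 400,000 sorted events to get 200,000 that attach, starting with at least 1 million target cells. Test sort a few hundred onto a slide first to check that they arrive intact. Afterward, spin at 150 to 200 g for five minutes, plate promptly, on collagen or poly-D-lysine if they attach poorly, and leave them undisturbed overnight.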